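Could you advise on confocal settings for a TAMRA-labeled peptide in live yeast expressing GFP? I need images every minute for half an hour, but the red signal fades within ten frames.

That is most likely photobleaching, so cut the 561 nm power about fivefold, starting near 0.2 to 0.5%. Open the pinhole to 1.5 to 2 Airy units and collect 570 to 640 nm on your most sensitive detector. Use a cropped field, 120 nm pixels, about 1 µs dwell, no averaging and at most three slices.

Image GFP sequentially with minimal 488 nm light, collecting 500 to 540 nm. Focus in transmitted light and use hardware focus lock.

After ten frames, check an unexposed field. If it's bright, bleaching is confirmed, and a spinning disk or Janelia Fluor 549 label is your fallback. If it's dim too, suspect peptide efflux or degradation, and keep some peptide in the medium. Concanavalin A coating will hold the cells still.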